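Just 0.5 mM nitrate, a routine ingredient of legume nutrient solutions, can lower transcripts for the oxygen carrier in root nodules. Controls fed this way are partly treated, so nitrate's effect is understated. Any background that contains the stimulus can conceal a response like this.

**Exercise**

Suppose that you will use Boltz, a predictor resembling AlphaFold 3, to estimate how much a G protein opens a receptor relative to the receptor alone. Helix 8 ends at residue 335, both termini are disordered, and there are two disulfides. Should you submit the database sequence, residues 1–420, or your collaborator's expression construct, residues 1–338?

**Solution**

Ask whether either "alone" condition carries something that could imitate the addition, since part of the response would then be spent in advance. The database sequence does. Its long tail, like the background nitrate, could act before any treatment, entering the G protein's cavity and making the partner's contribution look small.

AlphaFold 3 can place a tail there even at low confidence, probably pushing the helices toward an open arrangement. For Boltz, this is only a suspicion. Choose residues 1–338, since trimming finished models would leave their helices unchanged. Generate about 100 models per condition, making sure that helix 8 stays folded. Run the longer sequence alone as a check: if the tail is responsible, its extra opening should accompany insertion and vanish with the shorter input.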